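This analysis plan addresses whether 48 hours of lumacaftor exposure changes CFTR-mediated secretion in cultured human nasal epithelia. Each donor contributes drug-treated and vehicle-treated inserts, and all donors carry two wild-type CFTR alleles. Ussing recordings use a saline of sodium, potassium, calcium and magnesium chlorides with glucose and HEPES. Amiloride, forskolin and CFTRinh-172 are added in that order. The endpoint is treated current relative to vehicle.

Phosphate-free saline understates current when the channel being measured is corrector-rescued F508del. These donors express only wild-type CFTR, whose current is not detectably affected, so the recordings will be analyzed as collected, with no buffer change or adjustment.

We will take the fall after CFTRinh-172 as each insert's current, I, and average replicates within donor and treatment. We will then calculate I(lumacaftor)/I(vehicle) for each donor and report the geometric mean with its 95% confidence interval. The donor will be the unit of analysis, and the methods will state the saline composition.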